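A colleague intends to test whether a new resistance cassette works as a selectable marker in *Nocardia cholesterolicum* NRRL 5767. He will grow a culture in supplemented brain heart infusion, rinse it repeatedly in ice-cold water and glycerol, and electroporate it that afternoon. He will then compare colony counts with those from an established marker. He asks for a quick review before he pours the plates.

Colony counts in this strain depend heavily on how the cells are prepared, with ice-cold preparations giving very few transformants and room-temperature ones giving many more. As planned, both markers could produce nearly empty plates, and he would learn nothing about the cassette.

The main revision is to leave the wash solutions on the bench. After harvesting 100 mL at an OD600 of about 1.2 (2,400 × g, 15 °C, 10 minutes), he should wash three times with room-temperature deionized water and once with room-temperature 10% glycerol. He should then resuspend in 0.75 mL of 10% glycerol, transfer to ice and pulse without delay. Even several micrograms of plasmid will give only tens of colonies.

Experience suggests that he will also see fewer clumps. That they cause the low yield is only a conjecture, and the recommendation does not rest on a matched comparison of temperatures. His evidence of a good batch should be PCR-confirmed colonies from the established marker, with clear no-DNA plates. He should go ahead once the washes are changed.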